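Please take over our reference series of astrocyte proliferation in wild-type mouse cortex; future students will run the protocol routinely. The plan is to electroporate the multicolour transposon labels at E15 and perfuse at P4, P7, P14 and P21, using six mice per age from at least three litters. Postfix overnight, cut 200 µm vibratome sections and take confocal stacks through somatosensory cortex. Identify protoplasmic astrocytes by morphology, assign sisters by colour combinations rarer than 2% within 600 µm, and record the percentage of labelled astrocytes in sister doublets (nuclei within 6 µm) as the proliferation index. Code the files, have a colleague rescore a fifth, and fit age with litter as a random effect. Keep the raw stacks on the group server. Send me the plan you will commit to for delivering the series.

Before committing, I want to be sure what a doublet measures. Two nuclei with the same rare colour lying within 6 µm probably came from one division, but their proximity does not say when it happened. The index works as a proliferation measure only if sisters separate promptly and at similar rates across ages. Some cortical astrocytes can remain closely apposed long after dividing, and the cortex expands greatly between P4 and P21. The percentage therefore mixes division, separation and persistence. At P21, when little division is expected, old pairs could suggest continuing proliferation, while at P4 quickly separating sisters could be missed. Blinded rescoring would reproduce that error faithfully.

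The other risks seem less serious. Unrelated cells could share a colour, but the 2% threshold combined with such close spacing makes false doublets unlikely. Integrated transposons are not diluted by division, so older animals should retain their labels. Sectioning will split some clones, but rarely a 6 µm pair within a 200 µm slice. Morphology is less distinctive at P4, although confocal stacks of filled cells should be adequate, and litter is already modelled.

What is missing is a marker tied to the time of sampling. A short EdU pulse supplies one without extra animals, and its small detection reagents penetrate thick sections better than antibodies do. Copper can quench fluorescent proteins, so the detection chemistry must suit these labels.

I will deliver the series with the planned ages, animals, imaging, scoring and archiving, and one change to the proliferation measure. Each mouse will receive a weight-adjusted EdU dose two hours before perfusion, detected in far red with a low-copper reaction compatible with fluorescent proteins. The index will be the percentage of labelled astrocytes that are EdU-positive, with doublets reported separately as a description of clonal arrangement. I am fairly confident that doublets alone risk overstating late proliferation, though unsure by how much, and future students would inherit that bias.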